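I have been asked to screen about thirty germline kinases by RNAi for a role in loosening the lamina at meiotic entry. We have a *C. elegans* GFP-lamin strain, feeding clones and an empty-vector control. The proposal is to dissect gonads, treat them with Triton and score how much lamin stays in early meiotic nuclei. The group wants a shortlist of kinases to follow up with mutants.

What would make me discard a real hit? Detergent will catch something as strong as losing CHK-2. But there is a *plk-2* mutant in which most lamin extracts while the usual drop in rim-to-interior lamin ratio is much reduced. RNAi is often incomplete, so my knockdowns could behave that way too.

I therefore need unextracted gonads for every clone, about five to start with, plus empty-vector controls of the same strain. I'll code the files, take single confocal planes through mitotic and transition-zone nuclei, and calculate rim divided by interior after subtracting background. Each gonad gets one score, its mean transition-zone ratio over its mean mitotic ratio. Controls must score below one. I'll compare each knockdown directly with them, using gonads as replicates and adding more where the confidence interval is broad.

The Triton samples will help sort the hits. Blocking both changes suggests a strong defect, whereas a reduced drop with normal extraction indicates a partial one.

Any clone that clearly reduces the drop goes on my shortlist, however well its lamin washes out.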